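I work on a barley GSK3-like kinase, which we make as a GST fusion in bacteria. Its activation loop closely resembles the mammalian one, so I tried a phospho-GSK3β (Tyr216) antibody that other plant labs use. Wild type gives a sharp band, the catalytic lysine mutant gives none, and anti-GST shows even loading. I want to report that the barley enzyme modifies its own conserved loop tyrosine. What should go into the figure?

A catalytically dead kinase loses all its self-added phosphates together. Your two lanes would therefore look the same whether the antibody bound the loop or another phosphotyrosine. Neither conservation nor popularity settles this: the phospho-HIPK2 (Tyr361) antibody, borrowed for DYRK1A Tyr321, still binds bacterially made DYRK1A lacking that tyrosine. Whether your reagent behaves similarly needs testing.

Build the figure around three proteins grown in parallel: wild type, the lysine mutant and a loop tyrosine-to-phenylalanine mutant. Show blots for phospho-GSK3β, general phosphotyrosine and GST.

The new mutant decides your wording. If it keeps the phospho-GSK3β band, the antibody is not site-specific on your kinase. If it loses that band but keeps general phosphotyrosine, your assignment is reasonable. If it loses both, you may just have made a second inactive enzyme, and you should map the wild-type site by tandem mass spectrometry.

For now, name the antibody and say that detection of wild type, but not equally loaded inactive protein, indicates tyrosine autophosphorylation at a position the blot does not identify.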